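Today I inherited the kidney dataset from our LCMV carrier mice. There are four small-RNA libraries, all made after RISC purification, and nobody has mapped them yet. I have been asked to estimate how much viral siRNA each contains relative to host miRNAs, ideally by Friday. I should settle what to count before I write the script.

Most people would count every 21–23-nt viral read. But LCMV's largely Dicer-independent end fragments survive RISC purification and spill upward from 20 nt. Their marker is a non-templated 5′ G, so I'll align with soft clipping, include clipped bases in lengths, and flag terminal reads bearing it (a trailing C in reverse-strand records). Other terminal reads stay, since likely siRNAs gather there. I'll report unflagged 21–23-nt viral reads per million host miRNA reads, then recalculate with flagged ones, because this precaution could also remove real siRNAs.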